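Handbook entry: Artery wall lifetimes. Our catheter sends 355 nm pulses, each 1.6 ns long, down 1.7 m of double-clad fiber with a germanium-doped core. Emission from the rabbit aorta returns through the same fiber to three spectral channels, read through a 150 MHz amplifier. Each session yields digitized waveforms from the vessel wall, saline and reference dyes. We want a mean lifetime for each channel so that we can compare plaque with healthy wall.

Each waveform records two events. The fiber fluoresces first, mainly at its launch end, probably because the core quickly absorbs ultraviolet light. Arterial emission follows one round trip later, about 17 ns here. Their spectra overlap, which defeats filters, but a time gate can separate them.

1. Launch into the inner cladding, because light there barely overlaps the fluorescent core.
2. Overlay saline and artery traces to identify the later pulse, which saline lacks.
3. Gate from the valley before that pulse through five to seven lifetimes. This matters most, because a burst contributing a tenth of the signal would shorten the result by roughly 1.7 ns.
4. Subtract the constant baseline and calculate τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I. To remove instrument delay, set each channel's t₀ to a reference dye's gated centroid minus its known lifetime.
5. Confirm an unsaturated burst, a flat gated blank and a correct lifetime for a second dye, because the evidence comes from only one system.

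If the blank still decays inside the gate, subtract it or lengthen the fiber.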